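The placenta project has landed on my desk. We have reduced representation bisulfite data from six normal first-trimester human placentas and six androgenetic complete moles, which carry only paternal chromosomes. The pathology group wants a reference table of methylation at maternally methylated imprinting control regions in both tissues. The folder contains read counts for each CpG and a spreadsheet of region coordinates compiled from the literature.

My first impulse is to average within the spreadsheet's intervals, but those edges are only estimates. If a region was entered in two pieces or cut short, the fragments we sequenced might fall mostly outside it. I could end up reporting no coverage while nearly all the signal sits a few hundred bases away. Most of my effort should go into checking that.

I'll start by comparing the groups at all CpGs genome-wide, with a minimum of 20 reads in each specimen, a difference of at least 25 percentage points and q ≤ 0.01.

Then I need a picture of each locus showing every covered site, significant or otherwise, through the gaps and out to 1–2 kb. I'll note the numbers tested and hypomethylated in the intervals, between them and next to them.

A maternal imprint should read about 50% in normal placenta and close to zero in moles. Moles may differ at nonimprinted sites too, so a decrease alone won't convince me. I need both halves of the pattern.

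Where it carries through a gap, I'll treat the pieces as one region. Where it continues past an end across specimens, I'll move that end to the run's last CpG. Once the pattern breaks or the data stop, so do I. Widening everything equally would just blend in ordinary DNA.

With one final set of coordinates for all twelve specimens, I'll calculate 100 × methylated reads / total reads at each site. Every CpG with enough depth throughout goes into the mean, even if it failed the test.

Pathology will get each alteration, plus means and site counts for both coordinate sets. Normal tissue should still be near half methylated, and the added CpGs should match those at clearly annotated regions. I'll only give up on a locus after seeing its neighborhood, and I won't read a shortage of hits as an intact imprint.

The basis for this is a small amount of mouse work, and picking edges in the specimens I score could flatter the difference. Important changes need separate placentas or allele-resolved reads. These will only be scoring windows, with no claim about the functional element, unsequenced stretches or imprints missing from our normal tissue.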